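Measuring several things as one makes a selective change look slight, because whatever fails to respond still counts toward the result.

Take a test of Cas9 guides against a plasmid injected into zebrafish embryos. Editing probably reaches mainly the copies inside nuclei, yet grinding up the embryo recovers the cytoplasmic copies as well. A good guide can seem useless unless nuclei are purified first. Any assay that blends responsive and unresponsive fractions risks a similar underestimate.

Exercise

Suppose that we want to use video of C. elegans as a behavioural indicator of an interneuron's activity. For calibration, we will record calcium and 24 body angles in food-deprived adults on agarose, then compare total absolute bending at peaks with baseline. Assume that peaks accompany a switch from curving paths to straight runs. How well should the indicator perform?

Solution

The indicator blends two kinds of motion, and a blend reports only their net change. Undulation, expected to strengthen in straight runs, corresponds to the nuclear plasmid, and turning to the extra material collected with it. Unlike inert plasmid, though, turning tends to decline as undulation increases. The indicator should perform poorly, perhaps showing no contrast, and we might decide that video carries no information about this neuron.

Total bending lets the two modes cancel, and since both are informative, neither should be thrown away. Nor can signed averages or phase tests be relied on to reveal them. Find the principal components, or eigenworms, of wild-type postures spanning runs and turns. Build undulation from the first two and turning from the residual. For forward movement, average each mode's summed absolute angles around calcium peaks, and check both against time-shifted traces before adopting either as an indicator.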